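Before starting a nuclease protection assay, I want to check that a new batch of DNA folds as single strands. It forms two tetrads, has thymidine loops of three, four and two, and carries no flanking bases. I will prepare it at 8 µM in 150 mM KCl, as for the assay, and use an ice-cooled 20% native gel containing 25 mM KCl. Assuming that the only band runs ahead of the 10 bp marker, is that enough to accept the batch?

It is enough. The bands that need further evidence are those at or slightly behind unfolded DNA, around 15 to 20 bp, where multimers overlap with some DNAs that fold as monomers in dilute solution. A band ahead of 10 bp is well clear of that region. Loops of three, four and two form a basket, and this is the established position of that monomer under your conditions.

Fold an aliquot as planned and load it in nondenaturing buffer, with the duplex ladder on one side and an unfolded strand of equal length on the other. Keep the gel cold, and stop early enough that this fast species stays on it. Image the whole lane, confirm that the single band lies well ahead of the unfolded control, and save the image with the batch number.

Your assay uses the same DNA and potassium concentrations as the folding step, so the check applies directly, and spectroscopy is unnecessary for this decision. With that band, accept the batch as folded monomer and start the assay.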